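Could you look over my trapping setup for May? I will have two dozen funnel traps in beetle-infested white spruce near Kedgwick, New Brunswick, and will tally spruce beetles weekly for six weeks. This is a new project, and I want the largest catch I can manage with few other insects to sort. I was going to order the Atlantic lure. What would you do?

I would change the bait. MCOL, seudenol and spruce terpenes will multiply your spruce beetle catch several times over the Atlantic lure, while cutting the predator *Thanasimus dubius* to below a fifth. That holds in infested New Brunswick stands, but anywhere else you should compare lures before changing. The blend may copy the eastern beetles' signal or just be more potent generally; that isn't settled. At Kedgwick, skip frontalin and hang racemic MCOL and racemic seudenol, each at 2 to 4 mg a day, with terpenes at 120 to 130 mg a day, specified at 25°C.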